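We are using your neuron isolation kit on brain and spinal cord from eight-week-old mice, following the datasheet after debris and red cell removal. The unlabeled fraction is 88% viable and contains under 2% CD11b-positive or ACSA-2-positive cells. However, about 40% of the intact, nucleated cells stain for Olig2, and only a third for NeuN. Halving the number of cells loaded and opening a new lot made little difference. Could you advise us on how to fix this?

The likeliest cause is that oligodendrocyte lineage cells are escaping the antibody cocktail, so I would try removing them with Anti-O4 MicroBeads before using the kit. Your low CD11b and ACSA-2 counts show that the separation works, and your tests argue against overloading or a faulty lot. Spinal cord may contribute, since it is rich in oligodendrocytes and the kit is designed for brain.

1. Process brain and cord separately, staining input and both fractions for Olig2, NeuN, O4, PDGFRα and CD31. This shows which tissue contributes the contaminants and which beads could capture them.
2. If they are O4-positive, add Anti-O4 MicroBeads at the datasheet amount after red cell removal, refrigerate for 15 minutes, wash and pass over a column. Then use the neuron kit on the flow-through with a fresh column. An LD column depletes weakly labeled cells best, at some cost in yield. Carryover varies between labs, so confirm the benefit on a split sample.
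3. If they are mainly PDGFRα-positive precursors, use CD140a MicroBeads instead.
4. Endothelium can also escape and may be among your unidentified cells. If CD31 staining confirms this, try adding 10 µL CD31 MicroBeads per brain together with the anti-biotin beads.
5. If myelin remains visible, use less tissue per debris removal gradient or add Myelin Removal Beads II, checking neuronal recovery.

Please track absolute NeuN-positive counts too, because adult neurons, particularly motor neurons, survive dissociation poorly, and depletion cannot restore them. If cord purity remains low, sort NeuN-positive nuclei for RNA or chromatin work, or use laser capture if you need motor neuron cell bodies.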